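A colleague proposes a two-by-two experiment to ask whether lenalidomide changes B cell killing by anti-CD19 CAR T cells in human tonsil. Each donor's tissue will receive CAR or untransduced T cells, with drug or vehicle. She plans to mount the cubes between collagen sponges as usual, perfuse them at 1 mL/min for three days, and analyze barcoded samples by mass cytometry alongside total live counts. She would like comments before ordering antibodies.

The four arms are well chosen, but the mounting should change. Over three days of perfusion, tonsil between sponges gives up immune cells to the medium and loses viability. All four arms would be depleted of the very cells being studied, and she would be looking for a drug effect among the remainder. Neither a factorial design nor a larger antibody panel can recover cells lost before staining.

Embedding in 0.5% agarose improves retention and viability. Physical containment and shelter from shear or squeezing are both plausible explanations, and she need not choose between them to get the benefit.

She should distribute each donor's 3 mm cubes across the arms, four per chamber, and cover each group with 300 µL of 0.5% agarose at 40 °C. When the gel has formed, each chamber should be run with 10 mL of medium containing IL-2 and IL-7. The pump should deliver and draw back 3 mL in turn at 1 mL/min, halting for five seconds between movements.

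At the 24-hour mark, she should add drug or vehicle and one million of the appropriate CFSE-labeled T cells per chamber, leaving the tissue embedded. Although the gel looks as if it would exclude them, CAR T cells get into the tonsil and bring down live B cell numbers within about two days. This way of dosing has had no side-by-side evaluation, so some influence of the gel on entry or behavior remains possible. All arms should therefore be cast identically.

Harvest follows 48 hours later. One cube per chamber should be sectioned to confirm entry, with CAR T cells expected to account for no more than a few percent of tissue cells. The rest should be dissociated, counted and stained. Multiplying live cells per piece by the B cell fraction gives live B cells per piece. Killing is one minus the ratio of that value in the CAR arm to its matched untransduced arm, calculated separately for drug and vehicle.

She should order the antibodies and proceed with agarose in all four arms.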